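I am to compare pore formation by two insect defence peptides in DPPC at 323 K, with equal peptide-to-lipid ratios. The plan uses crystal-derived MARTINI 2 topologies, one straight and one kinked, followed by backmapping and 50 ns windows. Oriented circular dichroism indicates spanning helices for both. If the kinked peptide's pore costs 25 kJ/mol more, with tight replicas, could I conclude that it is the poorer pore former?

Unequal loading would be the obvious objection, but the ratios match. What bothers me is that each peptide gets just one preparation, with all my confidence drawn from repeating it. Repeats that share an assumption will share its consequences, however closely they agree. I remember that small sets of species can all support weak gene flow which a larger analysis rejects, possibly owing to badly estimated population sizes.

My untested assumption is that the crystal kink belongs in the coarse-grained model. A hinge there can let peptides settle into U shapes that outlast atomistic sampling and raise the pore's cost by tens of kJ/mol. Only one of my peptides would bear that penalty, so it could account for the entire gap. Other labs have mixed results, and these are different peptides, so I can only suspect it. Still, I couldn't yet rank them.

I'll assign both as continuous helices, since that is what the spectra support, and run three complete preparations each. I'll count U-shaped and spanning copies before and after backmapping, and keep the hinged version as a separately reported test. If the gap comes from trapping, it should shrink as the U shapes disappear. If it persists with both peptides spanning, I'll report the ranking as a prediction of this model.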